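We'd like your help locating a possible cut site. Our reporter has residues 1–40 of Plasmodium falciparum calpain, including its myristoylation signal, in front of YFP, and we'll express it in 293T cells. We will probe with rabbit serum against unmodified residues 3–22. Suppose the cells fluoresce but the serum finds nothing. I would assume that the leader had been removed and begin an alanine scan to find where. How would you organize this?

I would hold the scan, because an uncut reporter gives that same result. On short calpain–YFP fusions in 293T cells, a rabbit serum against residues 3–22 recognizes unacylated protein and misses the intact, acylated form. The block comes from Gly2-dependent acylation, although Gly2 is outside the peptide.

1. Transfect wild-type and G2A reporters side by side.
2. Prepare lysates in RIPA containing 5 mM EDTA and protease inhibitors. Resolve them by SDS-PAGE beside YFP alone as a size reference.
3. Transfer to nitrocellulose, block with 5% milk, and probe with rabbit anti-GFP at a starting dilution of 1:5,000. This is the essential measurement, as it counts the reporter with or without lipid.
4. Strip, reprobe with the serum starting at 1:250, and compare the serum-to-GFP ratios.

Expect fusion-sized GFP bands for both constructs, with much less serum signal per unit of GFP for wild type. With that result, record that the serum undercounts the acylated reporter, quantify it by GFP, and leave the alanine mutants unordered.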